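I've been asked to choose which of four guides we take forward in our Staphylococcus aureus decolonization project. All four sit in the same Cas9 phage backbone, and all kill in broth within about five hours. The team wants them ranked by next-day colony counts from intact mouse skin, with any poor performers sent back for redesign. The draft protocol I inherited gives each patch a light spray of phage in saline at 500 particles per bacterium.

Before I can rank anything, the guides need a chance to act. That spray will be gone in around 15 minutes, and the cells probably can't make much Cas9 or guide RNA once dry, however well the phage has attached. All four could look like the control. I would be ranking noise and sending good guides for redesign.

I'll switch to a sterile hydrogel without antimicrobials, after confirming that it spares both phage and strain. Each site gets 500 times its CFU in particles, as 10 µL of stock in about 40 µL of gel, spread fully and left wet. Non-targeting and phage-free groups get the same gel.

My first job is to see whether patches stay moist for five hours. If they don't, every group gets more gel or a non-absorbent cover, which I'll also sample.

Each guide's score will be the non-targeting mean log₁₀ CFU minus its own. The drying explanation is unproven, so I'll also run one guide and its control in saline to check the vehicle's effect. Nothing gets redesigned until I know its sites stayed wet.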